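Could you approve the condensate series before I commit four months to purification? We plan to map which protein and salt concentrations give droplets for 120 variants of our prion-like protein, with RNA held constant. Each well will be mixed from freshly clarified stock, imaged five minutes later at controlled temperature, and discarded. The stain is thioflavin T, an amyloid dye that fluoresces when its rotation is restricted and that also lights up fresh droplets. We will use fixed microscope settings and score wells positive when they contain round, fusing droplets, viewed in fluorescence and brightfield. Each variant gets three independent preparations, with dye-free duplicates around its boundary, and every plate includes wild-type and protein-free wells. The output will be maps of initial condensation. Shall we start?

The thing that catches my eye is thioflavin T, so let's see whether it can mislead us here. Its usual job is reporting amyloid, where binding holds it rigid and brightness stands in for the amount of fibril. In droplets, brightness could depend on packing, viscosity and aromatic residues, all of which your variants might change. If you were converting intensity into amount of condensate, a dim variant could pass for one that condenses poorly. But you are scoring round, fusing objects with brightfield alongside, so dim droplets still count and bright aggregates don't.

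Could the dye move the boundary itself? I know it is cationic and can bind RNA, so that is a real possibility, especially at low salt, and the shift could differ among variants. A check on wild-type alone would miss that. Your dye-free duplicates sit around each variant's own boundary, however, exactly where a shift would show. The protein-free wells also reveal any signal from dye and RNA alone.

Then there is ageing. Prion-like proteins can harden into gels or fibrils, and an amyloid-binding dye or repeated illumination might influence that over hours. You start from clarified stock, image at five minutes and discard the well, which leaves little opportunity. An unusually fast variant might arrest even by then, but it would appear as material that fails to fuse, and your scoring would not call it liquid.

The opposite worry is that five minutes is too short, because droplets near the boundary may nucleate slowly or remain too small to see. That would matter if you claimed equilibrium phase diagrams. You are claiming initial condensation at a fixed time and temperature, which is what this measures.

Finally, four months gives preparations and instruments time to drift, and a bad batch could resemble an interesting mutant. Three independent preparations and wild-type on every plate should separate those from a real sequence effect.

None of these objections survives the design you have described, and I'm fairly sure the maps will mean what you intend. Yes, start purifying.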